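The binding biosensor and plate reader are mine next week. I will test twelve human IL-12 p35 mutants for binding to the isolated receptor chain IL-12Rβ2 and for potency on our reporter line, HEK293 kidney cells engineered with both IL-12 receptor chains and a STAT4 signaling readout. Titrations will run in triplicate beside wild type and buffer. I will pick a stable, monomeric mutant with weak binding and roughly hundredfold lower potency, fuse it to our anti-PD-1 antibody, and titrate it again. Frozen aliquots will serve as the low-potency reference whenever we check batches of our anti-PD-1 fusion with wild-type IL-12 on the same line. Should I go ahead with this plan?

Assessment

HEK293 cells do not normally express PD-1, so the antibody arm will have nothing to grip on this reporter line. That would matter if the aim were to show that targeting restores a weakened cytokine's activity, because rescue depends on concentrating it at the cell surface. Here, though, the mutant only has to give a reproducibly weak response beside batches of the wild-type fusion. Both will signal through the same IL-12 receptors without help from PD-1, which makes this a fair comparison of their cytokine activity.

Fusion itself could shift potency, since an attached antibody can hinder receptor access or change the number of cytokines per molecule. A hundredfold loss in the free mutant might therefore become somewhat larger or smaller. But the mutant is being titrated again after fusion, and the batches carry the same antibody, so the reference value will be measured in the relevant format.

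Binding to isolated IL-12Rβ2 may not track cellular potency exactly, because cells also supply IL-12Rβ1, which captures p40, and signal amplification can mask lost affinity. Yet potency is being measured directly on the very line where the reference will be used. Even a mutant that binds too weakly for a clean biosensor fit could serve. A hundredfold shift moves a picomolar response to around the nanomolar range at most, so a full curve should remain within practical reach.

Finally, I wonder whether the mutant could be weak because it is misfolded or aggregated, in which case its activity might drift over time. Choosing a stable, monomeric candidate addresses that, and frozen aliquots avoid repeated thawing. Running it alongside each batch also means that both proteins meet cells of the same passage and condition.

Yes, go ahead as planned. I am confident that these measurements suit the job of selecting a low-potency reference for this reporter assay.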